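Water lost in a loose stool counts as retained when rehydration is scored as drink minus urine. Concentrated milk drinks can be poorly absorbed, holding water in the bowel, so this arithmetic flatters them even when their extra stool losses cancel the benefit.

Similarly, acids in a food digest can survive dialysis, for unknown reasons, and enter a bacterial culture. Subtracting a water control at the end credits them to the bacteria, unless starting levels were measured. Both calculations give one process a total that has several sources.

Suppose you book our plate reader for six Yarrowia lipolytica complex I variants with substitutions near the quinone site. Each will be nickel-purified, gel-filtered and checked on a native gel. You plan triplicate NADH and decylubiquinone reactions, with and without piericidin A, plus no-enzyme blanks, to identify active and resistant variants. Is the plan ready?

Here the total is NADH consumed, and its unrecorded route, like the stool, is the alternative dehydrogenase NDH2. This enzyme can outlast both columns, as the acids outlast dialysis, while your native gel looks clean and your blank contains none. Because piericidin doesn't inhibit it, dead variants can appear active and resistant.

A starting measurement won't rescue this assay, since NDH2 works throughout the run. Its amount also varies among preparations, and subtracting the piericidin-insensitive rate could erase real resistance. We ask you to use 200 µM deamino-NADH, which NDH2 essentially leaves alone, with 200 µM decylubiquinone and 0.5 µg/mL enzyme, with and without 1 µM piericidin. Keep NADH wells to diagnose contamination. Treat deamino-NADH rates matching inhibited wild type as background, and do not normalize them to complex I content.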